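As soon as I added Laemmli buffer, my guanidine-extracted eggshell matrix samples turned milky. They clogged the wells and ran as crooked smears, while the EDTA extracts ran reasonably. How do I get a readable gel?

Guanidine precipitates with the SDS in Laemmli buffer, which is why only those extracts went milky. You can remove it or, with concentrated extracts, try running them directly.

For a direct run, match all the guanidine extracts to about 3 M so they run alike. Boil four parts with one part 5× Laemmli buffer and load promptly, away from the EDTA lanes. Run at 80 V until precipitate forms and the dye enters the stacking gel. Switch off, flush the wells, replace the running buffer and continue.

If the extracts are dilute or the lanes stay crooked:

1. Mix 100 µL of original extract with 900 µL cold ethanol and leave at −20 °C for an hour.
2. Spin at 15,000 g for 15 minutes, then wash twice with cold 90% ethanol.
3. Air-dry briefly, dissolve in 30 µL of 1× Laemmli buffer and heat at 95 °C for five minutes.
4. Check that it stays clear on cooling, spin and load 10–20 µg.

If the pellet won't dissolve, dialyze more extract into 8 M urea and load without boiling. Some smearing may remain because eggshell matrix is rich in proteoglycans. For a fair comparison, desalt the EDTA extracts too, using dialysis because EDTA can precipitate in ethanol.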